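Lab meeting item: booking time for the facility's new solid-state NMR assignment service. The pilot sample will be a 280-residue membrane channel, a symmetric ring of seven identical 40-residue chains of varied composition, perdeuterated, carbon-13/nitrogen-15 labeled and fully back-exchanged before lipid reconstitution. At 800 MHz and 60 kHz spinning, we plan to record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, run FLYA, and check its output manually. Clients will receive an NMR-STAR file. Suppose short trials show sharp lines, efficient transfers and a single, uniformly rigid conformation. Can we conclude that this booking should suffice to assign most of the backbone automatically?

These six proton-detected experiments link neighboring amides by matching CA, CO and CB shifts. Automated assignment works well when the amides carry protons, coherence survives the transfers, and the number of distinct residues is small enough for those matches to be mostly unambiguous.

Size looks like the first obstacle, since 280 distinct residues in a membrane protein could produce serious overlap. However, seven identical chains in a symmetric ring with one conformation give a single set of resonances. The assignment problem therefore contains only 40 residues, with all seven copies contributing to each peak, and FLYA needs only the monomer sequence. Helical structure could narrow the shift dispersion, but varied composition, sharp lines and three carbon matching dimensions should resolve most ambiguities in so short a chain.

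Deuterated membrane proteins often lack signals from their protected cores because those amides never regain protons. Full back-exchange before reconstitution removes that concern. Perdeuteration also makes 60 kHz spinning adequate for narrow amide proton lines at 800 MHz.

Lipid dilutes the protein in the rotor, and motion can weaken dipolar transfers, particularly hurting the longer CB experiments. Here, the trials show efficient transfers and uniform rigidity in the actual sample, so neither gives reason to expect unusually long acquisitions. Contacts between chains should not create false sequential links either, because the transfers follow directly bonded nuclei. Prolines and the amino terminus may leave local gaps, which are compatible with assigning most of the backbone and will be apparent in the planned manual check.

On these assumptions, the risk of substantially incomplete assignment is low. The booking should suffice for this pilot and can go ahead as planned.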